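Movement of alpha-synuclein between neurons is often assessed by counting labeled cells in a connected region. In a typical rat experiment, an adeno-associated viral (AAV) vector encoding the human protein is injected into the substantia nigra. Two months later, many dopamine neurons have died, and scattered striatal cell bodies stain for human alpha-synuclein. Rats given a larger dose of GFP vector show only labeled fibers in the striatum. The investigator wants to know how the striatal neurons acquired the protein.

A leading explanation is that dying terminals released vector, and striatal neurons then made the protein themselves. The GFP group gives no reason to favor protein transfer, whatever its dose, because its axons stayed intact. Inject the GFP vector together with the damaging synuclein dose, matching capsid, promoter, survival time and total particles to a GFP-only group. If striatal cell bodies turn green only with degeneration, treat the spread as nonspecific. Evidence for vector release is indirect, and GFP protein could also leak, so check those cells for transgene RNA.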